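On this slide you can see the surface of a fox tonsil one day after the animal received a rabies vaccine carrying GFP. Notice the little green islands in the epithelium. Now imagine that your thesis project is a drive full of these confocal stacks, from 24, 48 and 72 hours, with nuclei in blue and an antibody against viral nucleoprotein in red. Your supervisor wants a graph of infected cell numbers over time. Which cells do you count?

Search in the red channel, and count every nucleated cell whose cytoplasmic nucleoprotein exceeds your negative controls. Afterward, note whether it is also green. The colours agree at 24 hours, but from 48 hours nucleoprotein accumulates, and some intensely red cells show no GFP. If you insist on green, you drop cells specifically from the later samples, and your graph can show clearance that never happened. We have only limited, qualitative evidence about this gap, so work out the share of red cells lacking green at each time.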